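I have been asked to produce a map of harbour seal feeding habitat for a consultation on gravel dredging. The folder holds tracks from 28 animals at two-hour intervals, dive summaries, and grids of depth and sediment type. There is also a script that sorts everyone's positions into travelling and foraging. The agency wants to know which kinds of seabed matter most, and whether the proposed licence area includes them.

My map will inherit any errors in those labels. A single search state can push loose searching around patches into transit, hardly at all for some seals and substantially for others. I could erase the grounds of the wide searchers, and no common multiplier would restore them. I therefore need to compare two and three movement states before touching the habitat grids. Separate fits per seal would still allow each just one search scale.

First I'll fix two known states: non-diving, where diving occupies less than half the maximum possible time (about 44% of an interval), and unreliable, where location gaps exceed six hours.

Then I'll fit both pooled hidden Markov models with gamma steps and zero-mean wrapped Cauchy turns, trying about 25 plausible random starts each. In order of increasing step length and straightness, the three states are focused search, broad search and transit.

The decision rests mainly on the fitted distributions and mapped tracks, since BIC tends to reward extra states. Heavily overlapping steps and meanders labelled transit would count against two. I'll keep the third if it leaves transit fast and directed, and drop it if it forms no coherent pattern. I'll also check the transition matrix to see whether seals enter and leave focused search through broad search.

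Next I'll tabulate focused, broad and total search per seal, noting which individual differences survive.

If three states hold, I need two logistic mixed models on depth and sediment, each with a random intercept for seal. One contrasts all search with transit, and the other contrasts focused with broad search. I'll map total search alongside P(focused) = P(search) × P(focused | search).

The legend must say putative foraging. Broad search might include slow travel, and resting near haulouts can resemble searching. Confirming feeding would take video or accelerometers.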